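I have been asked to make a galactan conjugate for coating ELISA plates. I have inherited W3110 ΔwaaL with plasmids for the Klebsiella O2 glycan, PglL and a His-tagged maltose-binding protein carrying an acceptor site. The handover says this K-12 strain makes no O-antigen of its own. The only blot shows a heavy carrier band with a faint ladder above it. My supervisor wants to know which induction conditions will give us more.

Before trying inducer levels, I need a number for this host. I'll run an unsaturated anti-His blot, subtract background and calculate G/(G+U), with G the whole ladder and U the unmodified band. Glycan-specific serum and a no-PglL control will verify the ladder, and staining a ligase-positive strain will confirm galactan synthesis.

If conversion really is low, the host is my first suspect. K-12 lacks O-antigen because wbbL is broken, but the neighbouring genes remain, and deleting waaL doesn't touch them. With PglL and this glycan, removing them can turn mostly bare carrier into mostly conjugate and give roughly ten times the sugar. An induction screen would leave that obstacle in place.

So I would delete wbbH through wbbL by Lambda Red, excise the marker and keep wecA. Both hosts would get identical plasmids and 1 mM IPTG at OD600 0.6-0.8, then 10-12 hours at 30 °C. I'll also compare purified conjugate sugar per litre, since making less carrier could flatter the fraction. The mechanism is unknown and my carrier may behave differently, so that comparison decides.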